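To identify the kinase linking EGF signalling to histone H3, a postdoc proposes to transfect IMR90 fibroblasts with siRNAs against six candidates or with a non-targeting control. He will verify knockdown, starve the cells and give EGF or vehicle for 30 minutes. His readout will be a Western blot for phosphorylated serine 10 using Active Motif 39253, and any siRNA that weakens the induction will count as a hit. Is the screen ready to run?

The readout needs changing first, or he may have no induction to knock down. When starved IMR90 cells receive EGF for 30 minutes, serine-10 phosphorylation detectably increases on tails with lysine-9 dimethylation. His antibody is blind to those tails, so silencing the right kinase could look just like silencing an irrelevant one.

He should add an antibody to H3K9me2S10ph, such as Millipore 05-1354, while retaining 39253 for S10ph alone. Both need a specificity check on unmodified, K9me2, S10ph and K9me2S10ph peptides.

Since the response seen varies between labs, he should pilot the pair on his own control-transfected cells. After about 24 hours without serum, replicate cultures should get vehicle or 750 pM EGF for 30 minutes, and each lysate should be probed with both antibodies. Each signal is normalized to loading and to its own vehicle mean. Cell cycle profiles must match, including across knockdowns, because mitotic cells can dominate these blots.

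If only the dual mark responds in the pilot, he should score hits by loss of that induction.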